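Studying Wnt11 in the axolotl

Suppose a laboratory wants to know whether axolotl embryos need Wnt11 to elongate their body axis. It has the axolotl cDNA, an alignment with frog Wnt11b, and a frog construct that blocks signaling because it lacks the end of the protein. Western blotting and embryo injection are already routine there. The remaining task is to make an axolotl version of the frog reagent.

Alignment supplies only a candidate endpoint. A cut that improves one ortholog can impair another, and keeping the conserved cysteine guarantees nothing. Make the aligned truncation, another about 12 residues earlier, and any affordable neighbors, all without added tails. At equal mRNA doses, compare their loading-normalized protein levels with full-length ligand. Select a well-expressed version whose phenotype indicates inhibition. Frog embryos offer a test, because inhibition increases absent pitx2c whereas excess Wnt11 mainly makes it bilateral. Both disturb gastrulation. Evidence across species is thin, so confirm your choice in axolotl.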